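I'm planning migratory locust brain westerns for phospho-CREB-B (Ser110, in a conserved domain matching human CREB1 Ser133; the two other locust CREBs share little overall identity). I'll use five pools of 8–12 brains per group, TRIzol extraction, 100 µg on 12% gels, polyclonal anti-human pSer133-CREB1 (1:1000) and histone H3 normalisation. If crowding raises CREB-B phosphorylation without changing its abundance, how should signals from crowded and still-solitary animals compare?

I imagine a CREB-B molecule in a locust neuron, its Ser110 phosphate continually added and removed. Crowding shifts that balance, and then the animal is caught and dissected. Could those last minutes overwrite the difference? Handling can stimulate kinases, and phosphatases keep working in an excised brain. To erase the effect, though, they would have to drive both groups to a common ceiling or floor. That is plausible if brains wait while a pool is collected, but unlikely if animals come straight from their housing and each brain is frozen promptly.

Next the molecule meets TRIzol. Phenol and guanidinium denature the phosphatases, and phosphoserine survives the extraction. The protein then precipitates and must redissolve, which can be incomplete for both CREB-B and histone H3. Recovery would have to differ systematically between groups to mislead me, and there is little reason for that with the same tissue and thorough solubilisation in SDS. At 100 µg per lane, I would keep the abundant H3 signal within its linear range.

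On the membrane, the molecule meets an antibody raised against a human sequence. That antibody reads a short phosphorylated motif, so conservation around Ser110 matters more than the species or residue number. Low overall identity doesn't by itself exclude the other two CREBs, but they would need to carry a similar phosphorylated motif, run at the same position and contribute much of the signal. That combination is unlikely, and their sequences and predicted sizes are easy to inspect.

I expect crowded animals to give a stronger band at CREB-B's size, and a higher phospho-CREB-B to H3 ratio, than the still-solitary animals, with H3 itself similar. Given unchanged CREB-B abundance, that increase reflects a larger phosphorylated fraction. Its size may be modest, because a whole-brain extract averages responding neurons with those that don't respond.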